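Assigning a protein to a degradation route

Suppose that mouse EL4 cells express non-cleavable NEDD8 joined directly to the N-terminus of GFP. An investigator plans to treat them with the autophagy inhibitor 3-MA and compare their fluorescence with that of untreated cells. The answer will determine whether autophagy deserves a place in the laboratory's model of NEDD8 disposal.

Fluorescence alone will mislead here. In EL4 cells the direct fusion is dim for its abundance, and 3-MA doubles or triples the protein without detectably brightening the cells. Divide each sample between flow and a linear-range GFP blot, and compare the fluorescence gain with the gain in the intact band near 36 kDa. Build future reporters with a SIINFEKL spacer, which strengthens the response to blocked ubiquitination while retaining fast turnover. Its benefit under autophagy inhibition has yet to be shown, so with either construct, judge the 3-MA response from the blot.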